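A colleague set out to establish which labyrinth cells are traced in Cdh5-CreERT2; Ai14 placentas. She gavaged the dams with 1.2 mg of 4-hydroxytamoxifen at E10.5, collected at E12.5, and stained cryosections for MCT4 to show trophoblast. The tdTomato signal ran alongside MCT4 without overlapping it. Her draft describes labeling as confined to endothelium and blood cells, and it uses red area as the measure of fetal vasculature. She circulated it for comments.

The lack of overlap is expected, but it cannot support the conclusion. MCT4 identifies syncytiotrophoblast II, the one trophoblast layer in this barrier that the pulse leaves unlabeled. Syncytiotrophoblast I and sinusoidal giant cells do acquire tdTomato, so red area includes tissue around maternal blood and overstates the fetal vasculature.

The essential revision is to add MCT1. She should resolve it alongside MCT4 and tdTomato by confocal microscopy, looking for a reporter-negative MCT4 band between two red compartments. On the maternal side, signal should belong to MCT1-positive syncytium or large-nucleated giant cells. On the fetal side, it should match Endomucin or CD34 in adjacent sections, and that stain should supply the vascular measurement.

She should then report the labeled share of each independently identified population, using length or area for syncytia. Around 70% of hematopoietic progenitors should be red, defining them by c-Kit, nuclear RUNX, and location within fetal vessels.

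These expectations have a narrow evidence base, so she should measure how completely trophoblast is labeled in her own litters.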